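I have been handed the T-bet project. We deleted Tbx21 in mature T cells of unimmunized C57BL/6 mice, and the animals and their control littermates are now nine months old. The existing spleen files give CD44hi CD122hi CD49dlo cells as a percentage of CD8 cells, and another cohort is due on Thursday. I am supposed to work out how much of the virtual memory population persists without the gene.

That gate also holds Ly49+ regulatory cells, which apparently do not need T-bet. Their survival could make a nearly complete virtual memory loss look partial, so the old files cannot settle this.

On Thursday I will add anti-Ly49 clone 14B11 and measure the positive share of the gate, f, in each mouse. I will calculate virtual memory frequency as gate frequency × (1 − f) and report both fractions per spleen. Labs disagree on this, so I must check that any Ly49+ survivors are rich in Helios before interpreting them.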